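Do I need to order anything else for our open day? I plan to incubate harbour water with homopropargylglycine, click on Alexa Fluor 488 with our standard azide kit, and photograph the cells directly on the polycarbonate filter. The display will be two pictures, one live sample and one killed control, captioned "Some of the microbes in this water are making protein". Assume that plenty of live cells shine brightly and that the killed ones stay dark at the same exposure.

No, your kit will do. Trouble arises when you want the percentage of active cells in sluggish seawater, where standard azide can find only about half as many as picolyl azide with copper protectant. That job calls for clicking unembedded filters with the complete picolyl mixture and moving the cells to gelatine-coated slides.

Your caption claims only that some cells are active, and those cells already stand well above the killed control. Missing the dimmer ones cannot change that conclusion. Use standard azide on the membrane and take both photographs at the same exposure.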